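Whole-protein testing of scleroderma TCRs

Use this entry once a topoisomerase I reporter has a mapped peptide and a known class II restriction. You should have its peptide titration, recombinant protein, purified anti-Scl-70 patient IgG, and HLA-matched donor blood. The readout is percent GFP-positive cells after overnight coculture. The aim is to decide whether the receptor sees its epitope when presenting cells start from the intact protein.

1. Prepare dendritic cells and monocytes from one donor. Both express topoisomerase I, but dendritic cells are likelier to display enough to obscure the effect of loading.
2. Preincubate protein with patient IgG for one hour (2 and 20 µg/mL final), because complexes improve uptake. Load dendritic cells during overnight LPS maturation.
3. **Always give unloaded wells, as well as loaded wells, HLA blocker or isotype at 10 µg/mL.** Otherwise, recognition of the cells' own protein passes for background, and a fold-change cutoff rejects a valid receptor.
4. Mix 50,000 reporters with 50,000 presenters. Include reporters alone to detect tonic activity, peptide to confirm responsiveness, and replicates and an irrelevant TCR to set thresholds.
5. Record loaded minus unloaded, and isotype minus blocker in unloaded wells. These separate added antigen from existing display.
6. Accept blockable loading responses. Also retain receptors with high, blockable baselines, and score their loading on monocytes, where it may remain visible.
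7. Confirm an endogenous source by knockdown and donors sharing only the restricting allele. Precedent is sparse, and blockade cannot identify a peptide.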